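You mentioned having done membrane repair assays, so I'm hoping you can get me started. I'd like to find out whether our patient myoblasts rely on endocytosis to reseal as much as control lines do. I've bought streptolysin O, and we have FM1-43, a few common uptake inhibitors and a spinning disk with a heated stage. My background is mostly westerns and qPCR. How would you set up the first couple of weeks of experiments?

Spend week one finding a dose each line can repair. Activate streptolysin O with 10 mM DTT, bind a twofold dilution series on ice for five minutes without calcium, then add 37 °C buffer containing 4 µM FM1-43, with or without 1.8 mM calcium. Image every ten seconds for five minutes. Choose a dose where fluorescence plateaus with calcium but keeps climbing without it. Freeze single-use toxin aliquots, as activity fades.

In week two, compare 30-minute inhibitor pretreatments against vehicle on three days, at that toxin dose and two lower ones, including toxin-free wells. Endocytosis also internalises FM1-43, so confirm failed resealing with propidium iodide in every group at the end. An inhibitor tolerated alone, such as chlorpromazine, might worsen toxin damage and mimic blocked repair. That's uncertain for streptolysin O, so check that effects hold at lower toxin doses and with an unrelated inhibitor.

Compare each inhibitor's effect between lines at matched injury. Avoid cyclodextrin pretreatment, because the toxin needs cholesterol to bind, and follow up hits with siRNA, starting with caveolin-1.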